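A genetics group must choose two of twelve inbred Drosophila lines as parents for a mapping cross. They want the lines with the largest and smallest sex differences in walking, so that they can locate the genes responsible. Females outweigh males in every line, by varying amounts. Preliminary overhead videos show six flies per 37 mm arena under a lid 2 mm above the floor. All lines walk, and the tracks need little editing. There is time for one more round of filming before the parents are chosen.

Most people would first subtract the male mean from the female mean in each line and cross the two extremes.

**Question 1. Why might that select the wrong parents?**

A 2 mm lid alters walking, and the change in females is roughly half as large again as in males, probably because of body size. Each line's score may therefore include a different amount of confinement. The cross could end up mapping size or sensitivity to cramped space.

**Question 2. How should the final round be recorded and scored?**

Above all, give both sexes 3 mm of internal height. A compromise at 2.5 mm is untested, and taller arenas may introduce parallax. Keep six flies in every arena, since more encounters mean more turning, and use even visible light, since dim red light breaks up walking bouts.

Put one line, sex and treatment in each arena, and use the average over its flies as that video's single observation. Identity swaps usually have little effect on this number, but correct several videos to make sure. Scoring individuals or mixed groups later would require correction.

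Split the arena where the occupancy peak by the wall ends, around 3 mm in. Calculate sex differences for both zones, because an overall mean can bury a central effect.

**Question 3. What should be checked before committing to the cross?**

Evidence for 3 mm is limited to one strain and does not show that confinement disappears. Film any unusually large candidate line at 3 mm and a greater height, with independent groups of each sex. For every metric, find d = (lower-height mean − greater-height mean) / the larger of the two standard deviations. Regress female d on male d, keeping locomotion apart from any social measures. A slope well away from one suggests unequal sensitivity. Also examine d for straightness and central movement, reading magnitudes near 0.2 as small and near 0.8 as large. Choose parents from the new ranking, avoiding lines whose position depends on the lid.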